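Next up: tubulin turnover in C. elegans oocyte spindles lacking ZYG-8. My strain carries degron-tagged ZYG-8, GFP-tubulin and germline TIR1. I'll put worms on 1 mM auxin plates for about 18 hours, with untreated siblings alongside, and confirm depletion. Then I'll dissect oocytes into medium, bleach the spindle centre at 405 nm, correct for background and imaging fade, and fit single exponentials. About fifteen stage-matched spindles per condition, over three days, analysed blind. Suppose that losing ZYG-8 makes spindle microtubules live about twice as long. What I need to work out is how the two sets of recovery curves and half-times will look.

Both sets of curves should drop sharply at the bleach and climb towards a plateau, with the ZYG-8-depleted curves rising more slowly and giving a half-time about twice that of the controls. If controls came out at 20 seconds, purely as an illustration, depleted spindles would be near 40 seconds.

Recovery mainly reflects bleached microtubules being replaced by new polymer made from fluorescent tubulin. The fitted rate constant is therefore roughly the inverse of microtubule lifetime, and the half-time is ln 2 divided by that constant. Doubling the lifetime halves the rate. When controls have made half their recovery, depleted spindles will have made about 30%, and when controls reach 75%, depleted spindles will be at 50%. Longer life alone does not create an immobile fraction, so the normalised curves should approach similar plateaus, with the depleted ones taking twice as long.

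Could diffusion of free GFP-tubulin into the bleached area hide the difference? It refills a region a few micrometres across within roughly a second or two, much faster than polymer turns over, and does so in both groups. It should appear only as a small initial step, leaving the slower rise to set the half-time.

Individual half-times will scatter and may overlap, but with about fifteen stage-matched spindles per condition, a twofold shift should show clearly in both the mean curves and the fitted values.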